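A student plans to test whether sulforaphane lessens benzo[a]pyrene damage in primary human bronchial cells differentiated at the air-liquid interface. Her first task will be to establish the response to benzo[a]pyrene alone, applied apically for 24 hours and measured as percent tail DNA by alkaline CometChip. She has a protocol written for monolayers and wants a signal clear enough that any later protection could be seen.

Tail DNA in this assay arises when cells cut out bulky adducts while hydroxyurea and cytarabine (AraC) prevent them from finishing the repair. The resulting breaks let DNA migrate.

**1. Should she copy the monolayer concentrations of these inhibitors?**

No. At the customary 1 mM hydroxyurea and 10 µM AraC, air-liquid interface bronchial cultures show extra DNA damage even with vehicle alone. That lifts the baseline against which she must see a response.

**2. Could she get a cleaner result by omitting them?**

Her controls would read roughly 10–20% tail DNA, but benzo[a]pyrene would appear inactive. She would have no signal for sulforaphane to reduce.

**3. What should she set up?**

She should dilute both inhibitors fourfold. Controls then sit around 20% tail DNA, and benzo[a]pyrene becomes detectable from roughly 0.57 µg/cm², although twice that dose is cytotoxic. Her setup should be 0.25 mM hydroxyurea plus 2.5 µM AraC beneath the inserts for the entire 24 hours, comparing 0.57 µg/cm² against vehicle inserts on the same medium.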